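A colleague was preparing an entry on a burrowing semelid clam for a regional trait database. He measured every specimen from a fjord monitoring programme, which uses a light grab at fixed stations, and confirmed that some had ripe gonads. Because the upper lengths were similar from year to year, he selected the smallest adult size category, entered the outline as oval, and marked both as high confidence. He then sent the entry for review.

The measurements can stay, but the confidence rating needs more support. A light grab takes a small, shallow bite every year, so repeated agreement may reflect its reach. Larger clams could be deeper, scarce or clustered, and ripe ones need not have reached their final length or outline.

The essential addition is a large volume of deeply dug sediment. Look for anchor dredge or mud-filled trawl material from the fjord, and sieve long cores by layer if possible. Compare any large semelids, however labelled, with the grab specimens by larval shell or DNA.

Also tabulate length by gear, penetration, sieved depth and area, and plot shape against length for signs of continuing change. Quote 3 divided by total grab area as the approximate 95% upper density of large clams, assuming random spacing and only within the bite.

Until then, enter observed maximum and ripe length separately, and mark full-grown size and outline as unconfirmed. This caution is borrowed from limited observations of thyasirids and may not apply here. A matching limit in the deeper material would support his original entry.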